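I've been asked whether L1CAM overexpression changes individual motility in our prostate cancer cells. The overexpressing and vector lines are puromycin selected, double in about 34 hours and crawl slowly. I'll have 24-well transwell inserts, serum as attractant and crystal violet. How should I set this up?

My count could respond to something besides motility, since L1CAM is an adhesion molecule. Whenever a second trait feeds a score, groups differing in that trait get misranked. A DNA vector with a dimmer fluorescent reporter can look poorly delivered, probably because faint cells go uncounted.

Here the second trait is stickiness. Slow cells tempt me to seed heavily and wait, but the overexpressers would probably hold each other on top of the membrane. I could record a gain in motility as a loss.

The evidence is thin, but a crowded, long assay can reverse this comparison. So I'll seed 2 × 10⁴ per insert, with 2 × 10⁵ alongside, analysed separately. I'll pilot both lines at 4, 8 and 16 hours, look before swabbing, and fix at the earliest countable time when the sparse cells are still mostly single.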